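A hasty reader, seeing a flat ratio, would say that the gene hadn't responded. Yet when human cells are given extra copies of a scarce threonine transfer RNA, both a target gene and its GFP control can make more protein, possibly because the RNA reads additional codons. Dividing one by the other erases a real increase.

Tendon research has the opposite trouble. Collagen stretch is quoted relative to the starting value of a repeating molecular spacing, which treatment with methylglyoxal shortens. Treated fibrils then post impressive percentages while reaching no longer a spacing than untreated ones. One effect is hidden and another exaggerated, both because a supposedly fixed point has moved.

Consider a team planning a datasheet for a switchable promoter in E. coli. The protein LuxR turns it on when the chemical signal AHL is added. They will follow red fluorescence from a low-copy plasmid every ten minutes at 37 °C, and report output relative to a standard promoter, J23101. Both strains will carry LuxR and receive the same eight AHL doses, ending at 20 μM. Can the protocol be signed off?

Here too, the point of comparison undergoes the treatment, and any response it makes will be attributed to the sample. J23101 is trusted as the GFP was, but it moves downward, as the collagen spacing does. Although it is labelled constitutive, or always on, LuxR and AHL jointly can repress it, for reasons unknown. The loss is detectable at nanomolar doses and can approach 80% at 20 μM. The datasheet would exaggerate the promoter's strength and misdraw its response curve.

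The protocol needs an amendment. The reference should keep the same plasmid backbone, reporter and LuxR cassette, but receive only solvent, and its output should be the denominator at all eight doses. Separately, the team should measure J23101 with and without LuxR, each with and without AHL. The culture given both will tell them how large the repression is in their hands, and belongs nowhere in the datasheet's ratios.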